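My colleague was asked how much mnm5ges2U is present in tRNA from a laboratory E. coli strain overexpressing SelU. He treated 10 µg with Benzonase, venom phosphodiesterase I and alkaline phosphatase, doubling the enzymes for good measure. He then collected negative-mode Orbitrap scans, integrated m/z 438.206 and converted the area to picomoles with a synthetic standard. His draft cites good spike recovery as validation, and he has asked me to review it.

In digests of this kind, a single geranylated wobble uridine can be spread across three different masses. Besides the free nucleoside, there is a dinucleotide that retains the adjacent uridine, and there is a product of unknown structure about 154 Da above the nucleoside. The draft counts only the first.

My chief concern is the +154 product. Extra enzyme and time bring the dinucleotide down to several percent or less, yet breaking it apparently generates this product too. Doubling the enzymes therefore does not ensure full recovery. Nor does the spike, which was already free when it entered the tube.

I recommend these revisions.

First, reopen the scans and plot m/z 592.2 ± 0.2 for the +154 product and 744.232 for the dinucleotide. Inspect every retention time, since neither has to accompany the 438.206 peak. Tighten the wide window around whatever mass is observed.

Second, accept a peak only if its isotope pattern fits, it fragments to give the modified base, and it is missing from a blank containing just the enzymes.

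Third, divide each of the three areas by its own response factor and add the amounts. The synthetic standard calibrates the nucleoside alone, so a sum assuming equal responses must be called semiquantitative.

Fourth, repeat the digestion at several doses and durations to see whether the sum is constant. A known quantity of an oligonucleotide bearing the modification would be the best recovery control.

The present number can stay if the additional forms prove negligible. If they are sizable and cannot be calibrated, he should present it as a minimum, claim only detection, or validate a different digestion. Support for the +154 product is limited to qualitative observations from one laboratory, so his own checks must decide, and no standard multiplier can repair the figure.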